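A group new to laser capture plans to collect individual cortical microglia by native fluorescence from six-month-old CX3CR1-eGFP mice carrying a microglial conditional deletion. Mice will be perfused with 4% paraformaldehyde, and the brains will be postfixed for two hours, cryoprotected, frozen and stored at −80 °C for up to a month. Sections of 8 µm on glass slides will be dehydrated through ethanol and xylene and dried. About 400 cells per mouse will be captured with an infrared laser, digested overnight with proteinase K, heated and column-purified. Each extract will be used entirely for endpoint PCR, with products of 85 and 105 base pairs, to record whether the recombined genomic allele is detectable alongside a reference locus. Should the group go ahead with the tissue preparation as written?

I'll start with the DNA. Paraformaldehyde crosslinks it, but brief fixation, overnight digestion, heating and products of only 85 and 105 base pairs all favour amplification. A month at −80 °C is harmless. Sections of 8 µm will cut through many nuclei, yet 400 cells should leave enough template. Fragments of neighbouring cells would distort a measurement of deletion efficiency, but the group only asks whether the recombined allele is detectable.

All of that assumes they can see which cells to capture. Could soluble eGFP wash out? That is a real problem in unfixed sections, but perfusion should anchor it here. Retaining the protein doesn't guarantee fluorescence, though. eGFP needs its folded, hydrated structure, and ethanol, xylene and drying can greatly dim it. Dehydration is routine because infrared capture needs dry tissue, but nothing stated shows that these small cells will remain visible afterwards.

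Would they notice the loss? A blank section would be obvious, but six-month-old cortex can contain autofluorescent lipofuscin, in neurons as well as microglia. Newcomers could take those spots for cell bodies. The reference locus would amplify from whatever they collected, so a missing recombined band could look like failed deletion, with no extract left to investigate.

I would therefore hold off on dehydrating the study sections until they have tried one spare. They should photograph it wet, when ramified green microglia are recognisable, then dehydrate it as planned and find the same cells on the capture microscope after a realistic session's delay. If those cells remain distinct from background, they can proceed as written. If not, I would identify microglia with an Iba1 stain and a solvent-stable chromogen, which these short DNA targets should tolerate.

I am fairly confident about the PCR and expect some dimming, but I can't predict whether it will prevent reliable identification.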